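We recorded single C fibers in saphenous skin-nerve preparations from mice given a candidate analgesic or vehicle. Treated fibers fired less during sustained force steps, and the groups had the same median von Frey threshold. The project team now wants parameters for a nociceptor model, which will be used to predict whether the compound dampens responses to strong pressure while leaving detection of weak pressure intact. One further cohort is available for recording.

A model fitted now would fix threshold and assign all lost firing to gain, building in the prediction that weak pressure is still detected. Neighboring filaments differ about 1.5- to 2.5-fold, so matching medians can hide a 50% rise.

We will therefore estimate the parameters in the new cohort as follows.

1. A feedback-controlled probe will load each fiber's most sensitive spot continuously from 0 to 100 mN over 10 seconds. After pilot adjustment, rate and tip will be identical across groups.
2. Threshold will be the measured force at the first evoked spike. Silent fibers will count as above the maximum, and filament values will not be pooled with these.
3. We will report the treated-to-vehicle threshold ratio with its confidence interval. The groups will share a threshold parameter only if that interval excludes a meaningful shift, defined before recording.
4. Gain will come from separate 10-second steps, with firing plotted against force minus each fiber's threshold. Converging curves will favor a threshold shift, while a remaining slope difference will support reduced gain.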